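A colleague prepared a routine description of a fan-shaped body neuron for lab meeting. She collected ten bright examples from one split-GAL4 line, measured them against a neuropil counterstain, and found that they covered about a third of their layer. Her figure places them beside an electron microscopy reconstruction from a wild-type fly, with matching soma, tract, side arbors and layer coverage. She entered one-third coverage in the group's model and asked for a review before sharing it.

The wild-type reconstruction in her figure is the detail that matters. It shows the same cell with the same restricted arbor in an animal that never carried her driver, so her conclusion stands.

Partial coverage is doubtful when one line supplies all the evidence. A driver can apparently shorten the neurons it labels, and additional bright examples simply repeat the defect. Support for that effect is limited and qualitative, and its cause and frequency are unknown. An independent view of the cell is the way to check, and she already has one.

The review can therefore follow the ordinary course.

1. The measurement is appropriate. Coverage is arbor width divided by layer width, with edges located against the counterstain. She should show the individual values along with their mean.
2. Other cell types need no special survey. With only the line to go on, she would have compared its known types with their counterparts in other lines, looking for shared shortening. That indirect test is unnecessary for a target whose shape is directly confirmed.
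3. The identification is sound. The soma, tract and side arbors establish the match without relying on layer coverage. Because the reconstruction comes from another genotype, she does not need a second driver.
4. The model should keep one-third coverage. A full arbor in the reconstruction would have required the full extent, and an absent match would have required running both versions. Neither applies, and stretching this arbor would introduce connections that the anatomy does not support.
5. The caption should list ten cells from one line and the independent reconstruction. The shape does not need to be called putative, and any type name should draw on the whole projection pattern.

Many neurons normally occupy only part of a layer, and this is one of them. She can share the model as it is.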